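Identical treatment does not guarantee a fair comparison, because it may extract more from one sample than another. When cultured Toxoplasma cysts are stained, detergent lets antibodies in. Left in every buffer, it also removes a membrane-associated protein from the rim, especially in older cysts, for reasons that remain unproven. The protein then appears to migrate inward with age.

Exercise.

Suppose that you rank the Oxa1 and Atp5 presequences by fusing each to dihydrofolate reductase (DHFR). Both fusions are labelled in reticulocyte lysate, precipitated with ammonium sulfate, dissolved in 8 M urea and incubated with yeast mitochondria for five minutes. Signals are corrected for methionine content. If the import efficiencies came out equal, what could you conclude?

Solution. Both samples pass through a harsh step before measurement, and whichever depends more on removable material stands to suffer more. Precipitation and urea correspond to the detergent, and targeting factors from the lysate to the rim protein. Oxa1 resembles the older cyst, since its strong presequence binds the import-promoting co-chaperone TOMM34. Its performance would be underestimated. In the cysts, extraction creates a difference, whereas here it could hide one.

You could conclude only that the treated precursors import equally. The treatment lowers Oxa1-DHFR import, probably by taking away targeting factors, and it also improves import with the weak Atp5 presequence. Together these shifts can erase Oxa1's lead. Repeat the ranking with both precursors kept in undiluted lysate, added last at 1% by volume to energised mitochondria at 30°C. Include controls without membrane potential, because folded DHFR can resist protease. Keep using untreated lysate for Oxa1-DHFR whenever you want high import.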